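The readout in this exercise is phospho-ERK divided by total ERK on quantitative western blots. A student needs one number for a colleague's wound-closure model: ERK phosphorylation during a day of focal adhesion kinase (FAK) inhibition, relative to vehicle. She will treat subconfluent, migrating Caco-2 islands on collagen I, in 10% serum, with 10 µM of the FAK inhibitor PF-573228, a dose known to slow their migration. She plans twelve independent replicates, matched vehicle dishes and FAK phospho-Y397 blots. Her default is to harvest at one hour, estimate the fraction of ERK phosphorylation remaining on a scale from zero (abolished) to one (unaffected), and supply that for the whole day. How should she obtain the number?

Twelve replicates should give good precision, and phospho-Y397 will show whether FAK is inhibited. Off-target effects are possible at 10 µM, but this is the dose that slows migration, so the number can describe that treatment. Dividing by total ERK handles differences in loading.

What troubles me is letting one hour stand for a day. FAK feeds into ERK, but in 10% serum so do growth factor receptors. ERK also restrains its own upstream activators, so an early fall can relieve feedback and produce a rebound. Over hours, the dishes will diverge in other ways, as vehicle islands spread while treated ones change their adhesions and cell contacts. The ratio could therefore drift or reverse, even with Y397 suppressed throughout. More replicates at one hour cannot reveal that.

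This also undermines the scale. One means unaffected, but it is not a ceiling. Compensation or drug stress could push phospho-ERK above vehicle, and slower migration does not exclude this, since impaired adhesion turnover can slow cells with ERK fully active. Results with FAK inhibitors are mixed, with phospho-ERK rising in some systems and falling or holding steady in others. I do not know the direction, and a bounded fraction would record any increase as no effect.

I would have her redistribute the effort into four independent time courses, harvesting at baseline and about 1, 3, 6, 12 and 24 hours, with time-matched vehicle and the planned Y397 blots. For each run, she should integrate phospho-ERK/total ERK over actual time and divide the treated area by the vehicle area. She should then supply the geometric mean of those ratios with its interval, allowing values above one. If the response crosses from suppression to elevation, the curve should accompany the number, because the daily average would hide both phases.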